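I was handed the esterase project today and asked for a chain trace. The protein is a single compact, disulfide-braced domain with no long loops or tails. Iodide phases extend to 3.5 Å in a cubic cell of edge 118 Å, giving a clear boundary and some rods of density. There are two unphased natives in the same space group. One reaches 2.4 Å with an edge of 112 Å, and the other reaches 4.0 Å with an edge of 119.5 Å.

Averaging between crystals works only when the density inside the mask is the same in each, apart from a rotation and translation. That can fail when shrinkage pushes the domains of a hinged protein into a new arrangement. With such a protein, I would start from the nearest cell and approach the shrunken form later, domain by domain.

This esterase, though, is one braced domain. It has no lobes to rearrange, so I expect the 5% contraction to reflect lost solvent and tighter packing. One operator should describe that, and the large cell change gives me useful independent information.

I will therefore average directly with the 2.4 Å native. I need to check the indexing, make a mask from the density-modified map and establish the starting operator. The molecule may have shifted as a whole, so I will place its density by molecular replacement if the near-identity start does not refine. Then I will extend phases gradually to 2.4 Å, watching the correlation between maps, trace the chain and monitor Rfree.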